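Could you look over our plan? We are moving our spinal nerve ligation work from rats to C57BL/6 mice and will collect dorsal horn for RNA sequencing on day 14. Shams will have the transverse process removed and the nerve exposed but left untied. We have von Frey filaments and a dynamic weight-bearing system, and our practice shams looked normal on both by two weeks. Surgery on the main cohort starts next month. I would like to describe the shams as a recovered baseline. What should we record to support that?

Record how strongly they react to forces well above threshold. Two weeks after this sham operation, rats can have normal thresholds and weight bearing while the operated-side paw remains hyperalgesic, overreacting to already painful forces. Yes-or-no testing near threshold misses this. The rat evidence is thin and labs disagree, so check it in your mice.

1. Add age-matched naive mice. Test both hind paws in every group before surgery and on day 14.
2. Apply ascending plantar filaments five times each, at least five seconds apart, continuing well past withdrawal. Rats receive about 0.008 to 100 g, so pilot a lower maximum for mice, noting forces that passively lift the paw.
3. Score 0 for no response, 1 for slight contraction without movement, 2 for withdrawal, 3 for moving the body away, and 4 for licking or biting the paw. Average by filament.
4. Find threshold by linearly interpolating to a mean score of 1.2. A fall indicates allodynia.
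5. Calculate the area under max(mean score − 1.2, 0) against force, from each paw's preoperative threshold to the strongest filament. Keep the limits and force scale fixed across sessions.
6. Subtract the preoperative area from the day-14 area and set negatives to zero. Inspect signed differences too, since flooring raises even naive means.
7. Compare operated-side scores across groups with Kruskal-Wallis and Dunn's tests. Ligated mice should score high, and opposite paws should show no excess. Report threshold and weight bearing separately.

The sham-naive difference decides your wording. Write "recovered" only if its confidence interval excludes a meaningful excess, judged from naive test-retest variability. Small cohorts can miss an excess, and scars can unblind your scorer. If shams remain hyperalgesic, call them surgical controls or consider a four-week endpoint. Collect naive tissue regardless, and remember that these scores do not cover spontaneous or wound-site pain.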